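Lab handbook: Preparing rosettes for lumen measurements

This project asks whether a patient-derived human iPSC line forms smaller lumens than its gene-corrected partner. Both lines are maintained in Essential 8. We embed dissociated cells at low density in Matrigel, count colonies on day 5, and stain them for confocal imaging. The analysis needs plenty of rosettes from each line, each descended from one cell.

The supply of rosettes depends on early survival, so step 1 matters most.

1. Put both albumin and ROCK inhibitor in the seeding medium. Dissolve 100 mg human or bovine serum albumin in 10 mL complete Essential 8, filter-sterilise, and add 10 µL of 10 mM Y-27632. This gives 1% and 10 µM respectively. Essential 8 lacks albumin, and sparsely embedded cells still die with the inhibitor alone. You can replace both additives with 10% CloneR for similar survival.

2. Add 10 µL of 2 mM IWP2 to either recipe, giving 2 µM, to suppress mesodermal differentiation.

3. Suspend about 3,000 cells in 100 µL of this medium and mix with 100 µL Matrigel per 35 mm dish. This keeps colonies countable. Use 20,000 cells when establishing stocks.

4. Allow 30–60 minutes at 37°C so that the gel sets, then add 3 mL seeding medium.

5. Remove albumin or CloneR after 24 hours, but continue IWP2 throughout. Retain Y-27632 until you have tested earlier withdrawal, since the best timing is unsettled. If survival stays poor, try keeping the supplements for all five days.

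6. On day 5, calculate percentage cloning efficiency as 100 × colonies / cells seeded, which tells you how many dishes imaging will need. Passage stocks every 4–6 days.

7. Confirm identity before measuring. Expect a single cell layer around one Ezrin-lined lumen, with OCT4, SOX2, NANOG and OTX2 but no TBXT. Embed mixed fluorescent and unlabelled cells in a spare dish, because mosaic colonies expose aggregation.

These amounts are working values. Support comes from one laboratory, apparently using 3D-adapted cells, and experience elsewhere is mixed. Before committing either line to imaging, test Y-27632 alone, albumin alone, both, and CloneR in triplicate.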